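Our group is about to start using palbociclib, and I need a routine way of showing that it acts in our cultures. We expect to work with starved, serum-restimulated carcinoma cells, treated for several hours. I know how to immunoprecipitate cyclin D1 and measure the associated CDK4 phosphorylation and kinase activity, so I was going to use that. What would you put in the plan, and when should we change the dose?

Set the dose by pRb phospho-T826 in lysate, and run a p21 pull-down beside your cyclin D1 pull-down. Measure T172 phosphorylation and kinase activity in each, and report them separately. Cyclin D1 alone can make an effective treatment look like a failure. In restimulated HCT116 K7AS cells, both measurements persist there after palbociclib while falling in the p21 pull-down, an outcome that repeats well but has only been read qualitatively.

Begin with starved cells, serum plus vehicle, and serum plus 250 nM palbociclib, harvesting at 5 hours.

Is this sure to work in your cells? No. The fall in T826 around that dose has only anecdotal backing, and how far the pull-downs disagree in other lines is unsettled. You will know the lysate readout works if serum raises it and drug lowers it.

If phospho-pRb stays high, adjust dose or timing. If it falls along with both pull-downs, you have no divergence to worry about. If it falls while cyclin D1-associated activity persists, conclude that the drug is acting and keep the dose.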